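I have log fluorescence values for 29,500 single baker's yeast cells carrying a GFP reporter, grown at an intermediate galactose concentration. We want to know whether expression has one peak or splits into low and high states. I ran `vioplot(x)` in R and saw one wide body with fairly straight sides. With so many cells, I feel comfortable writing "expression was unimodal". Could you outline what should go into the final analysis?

Your conclusion rests on `vioplot` with its default smoothing. That function can draw one body for two equal groups about 2.5 within-group standard deviations (SD) apart, even with as many cells as you have. Gaussian smoothing of bandwidth h leaves two peaks only when equal groups of spread σ are more than 2√(σ² + h²) apart. Packages choose h differently, so a textbook bandwidth formula cannot reassure you.

The first two steps matter most.

1. Test the unrounded values with `diptest::dip.test(x)`. A low p-value argues against unimodality regardless of your figure. Heavy rounding can distort this test.

2. Redraw the data with `DataVisualizations::MDplot(x)`, whose Pareto density estimate needs no tuning. See whether ggplot2's `geom_violin` or a fine histogram puts peaks in the same places.

3. Superimpose a Gaussian with its mean at your median and its SD set to IQR/1.349. Your straight sides may reflect a flat top or shoulders, which hint at a mixture without proving it.

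4. Compare any feature with the quantiles, the observed range and D'Agostino's skewness test. Default `vioplot` can understate skew, while Pareto estimates can exaggerate bumps, so give small ripples little weight.

5. Find out what you could detect. Simulate 29,500 values from one group, and from two groups 2 to 3 SD apart. Use the same plotting functions, and repeat the test about 100 times per setting. Include unequal proportions, which should need wider separation. The rough limits above rest on equal Gaussian groups and visual judgement, and may shift with your software version.

In the paper, name the test and the plotting function. If all the checks are negative, write "no evidence of multimodality" and give the separation you could have resolved. Avoid claiming a single expression state, because equal Gaussian states closer than 2 SD really do produce just one peak.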